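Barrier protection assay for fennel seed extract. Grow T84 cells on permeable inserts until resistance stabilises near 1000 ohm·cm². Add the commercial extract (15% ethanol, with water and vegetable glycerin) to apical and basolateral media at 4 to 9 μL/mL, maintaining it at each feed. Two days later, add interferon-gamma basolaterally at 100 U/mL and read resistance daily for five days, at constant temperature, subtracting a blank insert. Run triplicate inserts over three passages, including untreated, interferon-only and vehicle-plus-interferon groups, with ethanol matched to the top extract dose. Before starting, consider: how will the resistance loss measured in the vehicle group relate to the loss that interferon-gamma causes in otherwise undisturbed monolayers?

The ethanol is present on both sides of the monolayer for seven days, so its final concentration deserves a check. At the top dose, 9 μL/mL of a 15% stock gives about 0.135% by volume, or roughly 23 mM. Killing intestinal epithelial cells or substantially opening their junctions generally takes concentrations around a percent or more, several times to tens of times higher. Replacing the medium renews the dose without accumulating it, and evaporation between feeds tends to lower it. Mature T84 monolayers should tolerate this exposure, with little reason to expect an altered response to the cytokine.

The vehicle group should therefore lose resistance at essentially the same rate, and to the same extent, as the interferon-only group. Expect a progressive fall, usually clear by about two to three days, while untreated inserts stay near baseline. The interferon-only inserts already provide a direct check of that agreement. The vehicle group's loss can be taken as the ordinary interferon-gamma effect and used as the reference for judging protection by the extract.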